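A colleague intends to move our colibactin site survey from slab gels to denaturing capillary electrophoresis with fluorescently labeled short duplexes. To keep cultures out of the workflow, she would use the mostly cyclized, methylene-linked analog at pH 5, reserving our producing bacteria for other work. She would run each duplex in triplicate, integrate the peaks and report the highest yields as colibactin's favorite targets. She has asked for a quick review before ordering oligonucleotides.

The instrument is suitable, but precise peak areas will still describe the analog. At pH 5 it robustly crosslinks sites with two central GC pairs, where bacterial colibactin at pH 7.4 almost completely fails. Her list could therefore put a rejected site on top, and triplicates would simply reproduce it.

She should order two single-site duplexes first, one with the native AT-rich site and one with both central pairs changed to GC. Colibactin tolerates a single change. Both duplexes should meet the producer, an isogenic nonproducer, the analog and vehicle, at subsaturating exposures. The analog should run at pH 5 and in the bacterial medium. DNA from the cultures can be cleaned up before injection.

Percent crosslinking is 100 times the crosslinked peak area divided by the summed crosslinked and uncrosslinked areas. What counts is the order of sites within each agent. Agreement would justify testing central, reacting and flanking substitutions and mapping the reacting bases.

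I recommend keeping the capillary readout and conducting the survey with bacteria unless the analog passes all those checks.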